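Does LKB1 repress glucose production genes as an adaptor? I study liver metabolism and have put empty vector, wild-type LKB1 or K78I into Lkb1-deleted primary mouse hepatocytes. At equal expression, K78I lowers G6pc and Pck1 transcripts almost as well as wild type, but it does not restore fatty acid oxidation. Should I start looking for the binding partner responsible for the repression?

Test D194A first. K78I is widely labeled dead but reportedly retains roughly 10% activity, which can restore transcription while other functions stay lost. Whether that explains your hepatocytes needs checking.

Express inactive D194A at the same level, and compare phospho-SIK on a blot that detects under 10% wild-type lysate mixed into knockout lysate. For each gene, calculate (mutant − empty vector)/(wild type − empty vector) from log expression. If D194A also represses, pursue your adaptor. If it fails despite normal localization and partner binding, repression probably needs just a little kinase activity.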